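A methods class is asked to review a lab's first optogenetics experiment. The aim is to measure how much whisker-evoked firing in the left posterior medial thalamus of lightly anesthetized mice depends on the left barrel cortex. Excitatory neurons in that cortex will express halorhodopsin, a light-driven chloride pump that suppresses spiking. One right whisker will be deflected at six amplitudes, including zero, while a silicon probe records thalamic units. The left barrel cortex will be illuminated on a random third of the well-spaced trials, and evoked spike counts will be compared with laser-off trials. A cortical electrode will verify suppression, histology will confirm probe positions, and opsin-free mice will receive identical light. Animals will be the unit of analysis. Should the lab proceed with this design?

Let's start with the anatomy. A right whisker drives the left thalamus and left barrel cortex, so the sides match. I also know that this cortex sends strong input to the posterior medial nucleus, so there is a sensible effect to measure.

Now, what does the light do besides drive the pump? It warms tissue, it may reach the retina, and it can produce electrical artifacts on a silicon probe. Any of those could change spike counts, but none needs the opsin, so the identically illuminated opsin-free mice would show them too.

The pump is more interesting, because those mice cannot control for it. It loads neurons with chloride, which can weaken inhibition and encourage rebound firing when the light goes off. That would matter if it spilled into the comparison trials. But chloride generally recovers over seconds, the trials are well spaced, and only a random third are illuminated. The cortical electrode would also reveal lingering excitability or failed suppression.

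Halorhodopsin will travel down axons as well, so could stray light act on terminals in the thalamus? Little should reach that depth, and those terminals belong to the very cortical neurons we mean to silence. Likewise, losing cortical drive to the reticular nucleus or brainstem would complicate a claim about the direct projection, but the question is overall dependence on cortex, which includes those routes.

Could silencing just lower spontaneous thalamic firing and masquerade as a smaller sensory response? It could, except that the zero-amplitude trials give that baseline with and without light. My remaining thought is that single-whisker responses in this nucleus can be weak under anesthesia. Still, the anesthesia is light, and the amplitude series will show whether there is a response to reduce. Histology guards against mistaking the strongly responsive neighboring nucleus for the target, and analysis by animal avoids inflating the sample.

So none of my objections survives the design, and I'm fairly confident it will answer the question for this anesthetized preparation. I'd tell them to proceed as planned.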